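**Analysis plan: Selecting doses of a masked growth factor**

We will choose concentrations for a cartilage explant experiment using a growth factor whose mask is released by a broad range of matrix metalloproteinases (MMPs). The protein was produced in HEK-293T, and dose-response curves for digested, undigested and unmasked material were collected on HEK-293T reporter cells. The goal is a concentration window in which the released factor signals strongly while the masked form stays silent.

Both producer and reporter are HEK-293T, which expresses MMP-2, -11, -15, -16 and -17. Either could unmask much of the factor and falsely narrow the window. Because marimastat leaves residual activation, we will repeat production and readout in cells lacking all five genes before choosing doses.

At matched, nonsaturating concentrations, leak, defined as (undigested − mock)/(unmasked − mock), must match a same-length 3C-linker control, and digestion must restore approximately unmasked signaling. The analyst must confirm both, since supporting evidence is slight and other groups' outcomes are mixed.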